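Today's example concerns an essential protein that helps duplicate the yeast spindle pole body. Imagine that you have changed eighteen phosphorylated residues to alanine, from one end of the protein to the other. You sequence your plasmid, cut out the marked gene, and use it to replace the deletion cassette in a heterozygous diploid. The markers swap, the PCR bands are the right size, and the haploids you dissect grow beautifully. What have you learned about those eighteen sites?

Notice the other chromosome in that diploid. It carries the wild-type codon at all eighteen positions, and recombination or repair can copy some of them into your allele. The markers would still swap, and the bands would look identical. Now suppose the complete mutant is dead. Which haploids would you end up studying? You would get those that had lost the critical changes or found some other rescue.

So you amplify the entire gene from the haploids themselves, using several independent transformants, and you sequence through every site. Look hardest near the fragment ends and far from the marker. We have no dependable figure for how often sites are lost, which is why you look. A missing substitution is simply untested.

If the same changes keep vanishing, stop integrating. Put the allele and its own promoter on a centromeric plasmid, sporulate the transformed heterozygote, and pick haploids with both deletion and plasmid. Sequence again, and use wild type on that vector as your control. Only then can normal growth tell you about those sites.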